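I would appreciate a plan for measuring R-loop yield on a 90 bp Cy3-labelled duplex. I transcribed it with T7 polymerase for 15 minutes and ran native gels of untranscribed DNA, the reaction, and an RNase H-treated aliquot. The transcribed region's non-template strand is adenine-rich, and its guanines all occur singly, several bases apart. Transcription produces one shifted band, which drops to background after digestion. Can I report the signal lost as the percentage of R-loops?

Yes, you can. That calculation becomes misleading when the displaced strand folds into a stable G-quadruplex, which can let some R-loops outlast a mild digestion. Such folding needs runs of guanines, and yours are isolated. Your band also clears completely, leaving no resistant material to miss.

1. Image the gel by exciting Cy3 directly, and make sure no band is saturated.
2. Subtract local background, then divide the shifted signal by total DNA signal within each lane. This allows for unequal loading.
3. Calculate R-loop % = 100 × (shifted fraction before digestion − shifted fraction afterwards).
4. Confirm that the untranscribed lane has nothing at that position and that digestion returns the signal to the duplex band.
5. Repeat with independent reactions, and report the yield with the 15-minute transcription time and digestion conditions.

Results on quadruplex protection differ among labs and enzymes, and a quick time course will confirm that your own digestion has reached its endpoint. For this template, RNase H sensitivity is a sound criterion.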